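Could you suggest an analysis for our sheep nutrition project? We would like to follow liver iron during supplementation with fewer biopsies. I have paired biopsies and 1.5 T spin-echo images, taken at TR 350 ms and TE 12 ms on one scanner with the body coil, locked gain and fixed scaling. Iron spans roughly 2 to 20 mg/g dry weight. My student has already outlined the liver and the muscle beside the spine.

Regress ln(biopsy iron) directly on mean liver signal, S, leaving muscle out of the calculation. With intercept a and slope b, your estimate is exp(a + b × S). The customary division by muscle corrects for scanner scaling, but your locked settings leave little to correct. At short TR and these iron levels, fluctuations in muscle can make estimates noisier. Support comes from limited minipig work, so test both versions by holding out whole sheep, and adopt the ratio only if it lowers error. Recalibrate if your hardware or settings change.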